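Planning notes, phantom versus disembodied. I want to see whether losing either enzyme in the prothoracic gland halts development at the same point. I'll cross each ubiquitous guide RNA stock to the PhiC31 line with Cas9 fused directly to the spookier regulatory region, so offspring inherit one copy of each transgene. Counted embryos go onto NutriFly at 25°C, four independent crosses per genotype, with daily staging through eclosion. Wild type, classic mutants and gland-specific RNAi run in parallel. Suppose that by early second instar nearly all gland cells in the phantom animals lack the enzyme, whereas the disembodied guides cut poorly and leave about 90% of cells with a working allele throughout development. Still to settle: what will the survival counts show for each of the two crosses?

Your survival counts respond to whether the whole gland releases enough ecdysone to trigger each moult. Both enzymes work inside individual cells, but the hormone is pooled in the haemolymph, so working cells can cover for mutant neighbours. Both genes are also recessive, so one good allele is enough for a cell. The phantom gland will lose nearly all its capacity, whereas the disembodied gland will keep roughly 90%. For that small loss to arrest development, the gland would need almost no reserve, which is implausible given that larvae can tolerate reduced output by moulting a little later.

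I also considered whether Cas9 itself could damage the gland, since that would give the same arrest without any target being disrupted. It would have to disable much of the tissue, which is unlikely from one directly driven copy without GAL4 amplification. Your disembodied animals carry the same Cas9 dose, so their survival will test this. Toxicity would kill both crosses, while loss of the enzyme would kill only the phantom cross.

I expect the phantom animals to hatch at about the normal rate, because editing comes too late to remove the embryonic ecdysone that classic mutants lack. Most should reach second instar on enzyme and hormone already made, then linger and die there. Some may stop in first instar and a few may reach third, but there should be few or no pupae or adults. The disembodied animals should pupariate and eclose at close to wild-type rates, with at most a slight delay. Classic mutants of both genes should die as embryos.

That contrast will reflect guide efficiency, so it cannot tell you whether losing the two enzymes halts development at the same point. For that comparison, you need disembodied guides that remove the enzyme as early and as completely as the phantom guides do.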